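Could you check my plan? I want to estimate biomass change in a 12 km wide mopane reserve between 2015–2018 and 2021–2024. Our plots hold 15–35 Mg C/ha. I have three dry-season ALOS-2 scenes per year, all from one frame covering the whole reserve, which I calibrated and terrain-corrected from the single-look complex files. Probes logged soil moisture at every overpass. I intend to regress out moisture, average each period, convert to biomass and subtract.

Go ahead. Moisture regression can fail on annual mosaics, which join paths from different dates and carry the provider's adjustments. Those call for comparing all early–late year pairs and downweighting outlying paths. You processed a single frame yourself, so you have neither joins nor mosaic adjustments.

Fit backscatter against probe moisture on undisturbed plots, and subtract slope × (moisture − reference moisture) from each scene. Average each period in linear power, convert to biomass, subtract and divide by the interval. Finally, confirm that corrected backscatter at other stable sites no longer follows moisture.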